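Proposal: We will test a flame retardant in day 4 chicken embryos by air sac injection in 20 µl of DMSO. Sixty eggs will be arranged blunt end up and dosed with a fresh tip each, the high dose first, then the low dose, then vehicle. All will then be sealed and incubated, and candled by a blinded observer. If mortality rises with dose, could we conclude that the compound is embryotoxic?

Review: Not from this design, because the groups would spend different lengths of time between treatment and the end of handling. When a strong solution sits next to a sensitive target, time is part of the exposure. If that time follows group order, it can imitate a dose response.

The high-dose eggs here would remain upright longest and the controls most briefly. Standing for even a few minutes after DMSO injection is reported to kill more early embryos, probably because they float immediately below the deposit. The evidence is informal, but the predicted bias is exactly the trend you propose to interpret. A harmless compound could appear lethal, and blinded scoring would not prevent it.

Please rewrite the method so that each egg is injected, sealed with paraffin and placed horizontally within seconds, before the next is picked up. Randomise eggs to groups and interleave the treatments. Interleaving alone would only spread the extra deaths around, so keep both changes. Specify that labels and wax are prepared in advance, that notes wait until the egg is down, and that incubation continues horizontally with no upright rest.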